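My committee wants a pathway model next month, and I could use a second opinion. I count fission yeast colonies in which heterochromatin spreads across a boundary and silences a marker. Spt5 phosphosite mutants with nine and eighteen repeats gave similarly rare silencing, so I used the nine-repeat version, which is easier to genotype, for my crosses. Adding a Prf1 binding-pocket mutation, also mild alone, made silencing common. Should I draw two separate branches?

Your silenced colonies arise from three changes together: missing phosphosites, altered Prf1 and a halved array. Matching single mutants cannot clear the truncation, because its effect may emerge only in the double, turning epistasis into synergy.

Cross your eighteen-repeat allele, fully substituted at the endogenous locus, to the Prf1 mutant. Score controls, singles and doubles at both lengths, reporting replicate uncertainty. Given single-mutant frequencies a and b and negligible background, about max(a, b) supports one branch, whereas a + b − ab or more makes two more plausible. Draw your model from the eighteen-repeat result.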